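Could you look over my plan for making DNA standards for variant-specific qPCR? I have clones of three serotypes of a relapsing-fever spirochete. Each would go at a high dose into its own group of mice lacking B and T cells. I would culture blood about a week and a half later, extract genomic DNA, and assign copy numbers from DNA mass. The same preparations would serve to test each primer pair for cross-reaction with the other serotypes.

Establish what each preparation contains before assigning it a value. With *Borrelia hermsii* DAH, a large clonal dose in SCID mice gives day-10 cultures that mostly contain a switched variant beside the founder. Be prepared for that with your clones. DNA mass would then overstate the copies of your intended expressed gene, and a perfectly specific primer pair could appear to cross-react.

Here is how I would proceed.

1. Retain some of each inoculum, and bleed a few mice on day 3 and day 10. Prepare DNA from every sample directly and again after culture. This comparison is the most valuable part of the plan.
2. Amplify the vmp expression locus. Target that site specifically, since silent copies of other vmp genes are present even in a pure clone.
3. Run intact and HindIII-digested products next to those from the inoculum, and sequence them. Look for surplus bands and overlapping peaks. Include a known blend to measure your detection limit.
4. Resolve doubtful traces by cloning the amplicon. With n clones, the chance of catching a variant at fraction f is 1 − (1 − f)^n. Five clones miss a 20 percent variant about a third of the time. You need about 60 for a 95 percent chance of finding one at 5 percent.
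5. Act on the earliest mixed sample. If that is day 10, try collecting near day 3, assuming you recover enough DNA. If it is the inoculum, try recloning. If only cultured portions are mixed, try reducing outgrowth.
6. Type every final preparation separately, including early ones.

Your qPCR can detect minorities that this typing misses. Use sequence-verified plasmids carrying each amplicon for the cross-reaction tests, and accept genomic standards only when they meet a purity limit you have set beforehand.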